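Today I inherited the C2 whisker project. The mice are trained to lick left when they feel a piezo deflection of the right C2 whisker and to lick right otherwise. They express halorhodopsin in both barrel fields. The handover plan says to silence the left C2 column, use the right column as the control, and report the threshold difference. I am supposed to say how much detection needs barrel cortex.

I can't assume the right column is neutral. Silencing it may encourage "yes", while silencing the left encourages "no", inflating the difference. I need both silenced together as well.

I'll interleave left, right, bilateral and laser-off trials across all amplitudes, including zero, with equal light per site. Other groups' findings are mixed, so I'll check whether the false-alarm shifts really oppose each other and cancel bilaterally. If so, my estimate is the bilateral drop in psychometric slope from laser-off, and I should expect it to be small.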